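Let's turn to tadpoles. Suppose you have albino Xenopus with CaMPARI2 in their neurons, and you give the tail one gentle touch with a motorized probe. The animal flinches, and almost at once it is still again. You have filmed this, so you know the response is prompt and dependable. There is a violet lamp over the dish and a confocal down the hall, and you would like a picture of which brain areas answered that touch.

Wait half to three quarters of a second after the touch, and only then flash the lamp. I know that feels late. You are picturing a signal that jumps up and drains away, and you want to catch it. But what you need to catch is the protein in its convertible state, and that seems to develop slowly, probably as calcium builds and the molecule rearranges. Flash at a quarter of a second and you can expect a paler map that changes from one animal to the next.

Is that guaranteed in a frog? No. The numbers come from zebrafish escapes, and labs have not all seen the same pattern. So your first job is a pilot. Decide which touch-responsive areas ought to light up, make sure they are green, and run about ten tadpoles at each of four delays: 250, 500, 750 and 1,000 milliseconds. Keep the delay that marks those areas clearly, animal after animal.

Here is how a session goes. You touch, you wait, and you give 250 milliseconds of 405-nanometer light. You rest about 45 seconds to limit habituation, and you do it again, about a hundred times. Don't substitute a few long flashes, because the map gets noisier. Put a power meter where the animal sits, and start near 1.1 watts per square centimeter.

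Your controls get every touch and every flash, but their lamp goes dark just as the probe lands. That way they have had an equally stirring afternoon. Tadpoles can see the lamp, so count flinches in both groups. If light changes the behavior, think about pERK instead.

Afterward, align the brains to a common reference. In each area, divide red by green and call that R. Then take log2(R / median control R), so that a score of one means double the control ratio. And if your expected areas look feeble, go back to the delay before you turn up the lamp.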